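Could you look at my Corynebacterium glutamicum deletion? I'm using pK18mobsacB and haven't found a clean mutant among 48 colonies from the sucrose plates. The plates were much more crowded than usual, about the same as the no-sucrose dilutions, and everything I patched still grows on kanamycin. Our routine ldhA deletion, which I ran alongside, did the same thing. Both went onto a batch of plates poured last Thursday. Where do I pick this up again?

Pick it up at the sucrose step, with fresh plates. Thursday's batch almost certainly has little or no sucrose in it. Equal counts with and without sucrose mean there was no counterselection, and the ldhA failure points to something shared. Your 48 colonies are unresolved integrants, so they say nothing about whether your deletion is viable.

- Go back to the PCR-confirmed single crossovers, ideally two for your gene and one for ldhA. If you didn't keep them, the kanamycin-resistant patches should serve once checked.
- Pour LB or BHI agar with 10% w/v sucrose, adding 200 ml of filter-sterilised 50% stock to a litre's ingredients autoclaved in 800 ml. Make the stock fresh too.
- Grow the integrants overnight without kanamycin at 30 °C. Plate 100 µl of neat, tenfold and hundredfold dilutions on sucrose, with further dilutions on plain agar, and allow two to three days. Expect at least a hundredfold drop on sucrose, usually much more.
- Spot the same dilutions on a leftover Thursday plate to confirm the cause, and set the rest of that batch aside so nobody uses it.
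- Patch about 50 colonies with and without kanamycin. Screen the sensitive ones by PCR with primers outside the homology arms, including wild-type DNA as a control, and sequence the deletion product.

If fresh plates also fail for both constructs, test a frozen integrant that has counterselected properly before. If that one is sensitive, suspect inactive sacB in a shared backbone, sequence it and remake the integrants from verified plasmid. If only one clone fails, it has probably acquired its own sacB mutation, so use another. Checking integrants for sucrose sensitivity before the outgrowth catches this early.

Once selection works, expect a mixture of deletions and wild-type revertants. Only if 50 or so kanamycin-sensitive colonies are all wild type would I suspect a fitness cost. In that case, pick the small, late colonies, then try deleting with a complementing copy present.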